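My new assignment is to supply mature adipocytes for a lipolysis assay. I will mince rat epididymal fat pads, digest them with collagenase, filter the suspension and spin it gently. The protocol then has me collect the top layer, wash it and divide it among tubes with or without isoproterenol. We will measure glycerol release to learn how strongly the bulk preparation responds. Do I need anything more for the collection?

The usual approach is to skim the top and discard the pellet, which can throw away adipocytes when they have been differentiated in culture. OP9 cells induced for six days, for instance, pellet even when large. With a cultured preparation, I would inspect both fractions first.

My cells will come straight from digested fat, though, and mature adipocytes from tissue form a floating layer. I only need them in bulk, so there is no reason to sort by size. I'll skim the layer, wash it and run the assay as written.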